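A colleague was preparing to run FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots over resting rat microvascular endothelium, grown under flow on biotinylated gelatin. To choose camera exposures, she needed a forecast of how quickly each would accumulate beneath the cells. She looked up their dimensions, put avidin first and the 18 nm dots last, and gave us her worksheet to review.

Move the dots to first place. Dimensions predict permeability only among tracers taking the same route. The proteins pass through junctions, whereas these dots appear to cross cell bodies, using far more surface. Plan for an apparent dot permeability about four times that of albumin-sized avidin and over ten times that of phycoerythrin-NeutrAvidin, then allow for each label's brightness. Evidence for these ratios is narrow, so overlay the deposits on cell outlines, looking for diffuse signal that spares nuclei. Include a biotin-free channel, since dots retained inside cells would look similar.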